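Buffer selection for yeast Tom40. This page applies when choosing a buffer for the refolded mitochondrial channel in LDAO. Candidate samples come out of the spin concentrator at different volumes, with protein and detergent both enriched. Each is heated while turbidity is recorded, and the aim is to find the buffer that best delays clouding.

1. Measure both concentrations. Equal ratios are insufficient, because enriching both can raise the midpoint. Extra detergent apparently outweighs extra protein, even with abundant micelles.
2. In one buffer, vary protein fivefold at constant detergent to isolate protein's effect.
3. Also vary both eightfold at constant ratio, because the trend may reverse. Evidence comes from only one barrel, so check Tom40 directly.
4. Rank buffers at one protein concentration, detergent concentration and heating rate, chosen for good folding and linear trends. Otherwise, concentration differences could pick the winner.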